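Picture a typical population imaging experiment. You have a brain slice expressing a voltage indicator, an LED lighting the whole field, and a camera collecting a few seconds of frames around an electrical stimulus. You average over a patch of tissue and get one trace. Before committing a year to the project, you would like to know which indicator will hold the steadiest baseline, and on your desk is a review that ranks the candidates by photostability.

Measure the baseline in your own slices before you trust that ranking. Run sweeps with the same light and duration but no stimulus, and calculate 100 × (F_start − F_end) / F_start on the unfiltered trace. Write down resting brightness and absolute loss too, since a dim preparation inflates percentages.

Why go to the trouble? Archon1 is famously stable in single cells under intense red laser light. Your LED excites it weakly, however, and your patch contains everything else that fluoresces. Expect it to lose several percent in a few seconds, perhaps ten times what its reputation suggests. It can be both dimmer and less steady than ArcLightD or chi-VSFP. Fading autofluorescence is a plausible but untested explanation, and the evidence for this ordering is limited, so image unlabeled slices through each filter set.

To correct a recording, subtract the unstimulated trace and divide by resting fluorescence. Confirm that this flattens a separate unstimulated sweep. Finally, score sensitivity separately, because the protein that drifts most may also respond most strongly.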